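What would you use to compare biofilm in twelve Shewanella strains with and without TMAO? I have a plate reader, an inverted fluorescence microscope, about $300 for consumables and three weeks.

I'd use a static crystal violet assay in flat-bottom 96-well plates for all twelve strains, then image the most interesting three or four. That fits your time and should fit your budget, with roughly $100 for plates, $100 for TMAO and stain, and the rest for imaging.

1. Spend the first week on a pilot with three strains, testing 0, 10 and 25 mM TMAO at 24 and 48 hours. Use defined medium with 20 mM lactate and 50 mM HEPES at pH 7.2, adding 0.05% yeast extract if needed. Use 30°C, or 20 to 25°C throughout if any strains prefer cooler conditions.
2. In week two, run all strains at the best dose and time on three separate days. Wash fresh overnights, dilute to OD600 0.05 and load 150 µL per well. Six strains, two conditions and four replicates fit in a plate's inner wells with room for blanks. Fill the edges with water and reshuffle strains between runs.
3. Read OD600, rinse gently twice and stain with 175 µL of 0.1% crystal violet for 15 minutes. Rinse three times and dry. Photograph from the side and below, scoring the bottom and the ring at the air interface separately. Then dissolve in 200 µL of 30% acetic acid and read at 590 nm, diluting anything above 1.5.
4. Subtract blanks and calculate each strain's fold change with TMAO, treating days as replicates. Show OD600 alongside, because TMAO may simply increase growth. Any response may be mainly on the oxygen-poor bottom, so compare bottom images before calling a strain with a heavy ring unresponsive. If any strains carry plasmids, include their plasmid-free parents, since even an empty vector can sometimes thicken the ring.
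5. Use week three for repeats and imaging. Grow selected strains in glass-bottom dishes, stain with acridine orange or borrowed SYTO 9, and measure coverage in five random fields at fixed exposure. Attachment to glass may differ from plastic.

Check the final pH in the pilot, because TMAO reduction raises it. The trimethylamine produced is also volatile, so keep treated and untreated wells on opposite halves of the plate.

If strains form floating pellicles, photograph and score those before rinsing. If nothing responds, try an airtight jar with an anaerobic sachet, using fumarate as the comparison acceptor so the controls can grow.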